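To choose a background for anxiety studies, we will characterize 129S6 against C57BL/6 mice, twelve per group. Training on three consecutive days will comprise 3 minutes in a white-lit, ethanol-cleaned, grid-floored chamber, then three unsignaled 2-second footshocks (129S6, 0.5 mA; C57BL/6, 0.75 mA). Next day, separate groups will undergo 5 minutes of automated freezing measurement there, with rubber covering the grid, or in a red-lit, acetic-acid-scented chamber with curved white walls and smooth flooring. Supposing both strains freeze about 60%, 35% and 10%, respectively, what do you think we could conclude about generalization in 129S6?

Consider what the mouse meets on test day. It is carried and handled as before, then finds either everything associated with shock, the same place with a different floor, or somewhere that looks, smells and feels new. A day after training, its memory should still be detailed, and separate groups prevent one test from extinguishing fear for the next.

Could repeated training and such distinct chambers let even an overgeneralizer discriminate? The red-lit chamber alone might, since 10% is near the floor. But the rubber-floored chamber preserves most cues, and 35% leaves ample room for a susceptible mouse to freeze more. Your design could therefore reveal a substantial difference.

The 129S6 mouse also receives a weaker shock, and stronger shocks broaden generalization. That would seriously undermine the comparison if it learned less fear, but both strains reach 60%, below ceiling. They are reasonably matched on expressed fear, although not necessarily on how the shock felt.

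You could conclude that 129S6 shows graded context discrimination, with no evidence of greater generalization than C57BL/6 at comparable conditioned freezing one day after training. Report both currents, since this does not establish equivalence at identical shocks or longer delays.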